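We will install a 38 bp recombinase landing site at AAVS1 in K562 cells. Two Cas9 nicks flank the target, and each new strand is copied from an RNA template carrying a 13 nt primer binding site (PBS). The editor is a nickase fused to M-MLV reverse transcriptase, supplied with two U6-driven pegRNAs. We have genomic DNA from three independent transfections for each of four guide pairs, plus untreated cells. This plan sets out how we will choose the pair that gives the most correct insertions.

The usual approach is to keep the short PBSs and rank designs by amplicon sequencing. Its flaw appears when LINE-1 ORF2p copies a polyadenylated RNA. That enzyme favors poly(A) and tolerates mismatched primers, so it can apparently start on the tail and spoil the first-strand junction. In that system, PBSs near 30 nt are the better starting point.

Our editor uses M-MLV reverse transcriptase, and U6-driven pegRNAs have no poly(A) tail. This is ordinary twin prime editing, so we will keep the 13 nt PBSs and run the standard analysis.

1. We will amplify the whole edited region with genomic primers outside both nicks. The insert is short enough for one merged read pair to cover both junctions. Library cleanup will retain both edited and unedited products.

2. We will merge and quality-filter the reads, using identical settings for all samples, and align them to the original and intended alleles.

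3. We will classify each read as a precise insertion, an unedited allele, or a byproduct. Byproducts include partial insertions, deletions and copied pegRNA scaffold. Untreated cells will show the background from PCR and sequencing.

4. For each transfection, we will calculate efficiency as precise insertion reads divided by all quality-passing reads. The byproduct rate will use the same denominator. We will report all three replicate values and their mean.

5. We will choose the guide pair with the highest precise insertion rate, preferring fewer byproducts when pairs perform similarly. If all four edit poorly, we will try other spacers and a routine PBS scan of about 10 to 15 nt.

6. We will isolate clones made with the chosen pair and confirm the landing site by sequencing before using them for recombination.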